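Can a lamp interfere with an experiment after you've switched it off? In deuterium MRI, where signals are faint, it can. Dark fittings may still give off radio noise, probably from energised power supplies, and you discover this only by cutting the circuit at its breaker. A state labelled inactive has to be measured against real absence.

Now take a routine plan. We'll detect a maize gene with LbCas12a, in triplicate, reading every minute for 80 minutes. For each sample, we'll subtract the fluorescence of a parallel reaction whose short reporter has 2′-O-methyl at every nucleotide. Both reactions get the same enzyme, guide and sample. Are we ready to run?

Notice that we've taken an off state on trust, although a sensitive instrument will register whatever activity survives. Our modified reporter is the dark lamp. If it is still being cut, we subtract genuine signal, and positive samples look weaker than they are.

And activated LbCas12a can cut it, as it can a fully phosphorothioate reporter. Of the three chemistries tested, only locked nucleic acid, at every position, protects completely. So order that, and because results differ from lab to lab, verify it. Your breaker is leaving out the target. Follow 200 nM reporter with and without 20 nM target for two hours. Go ahead when those traces coincide, plain DNA rises strongly, and a denaturing gel shows the control intact.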